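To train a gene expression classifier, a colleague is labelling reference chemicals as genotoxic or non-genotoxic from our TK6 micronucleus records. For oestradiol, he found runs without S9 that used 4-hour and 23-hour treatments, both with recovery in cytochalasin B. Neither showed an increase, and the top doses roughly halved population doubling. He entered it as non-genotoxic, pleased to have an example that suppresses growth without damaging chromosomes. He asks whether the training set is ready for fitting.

The oestradiol label needs to be settled first. Those records show only that up to a day's treatment produced no response. Oestradiol can look inactive under exactly those conditions and yet induce micronuclei after two days. Reaching the toxicity target does not protect against this, and neither does recovery. A wrong label would teach the classifier to dismiss the weak, growth-slowing genotoxicants that it most needs to catch.

He should mark the entry as unresolved and repeat the assay with 4-hour, 23-hour and 48-hour treatments side by side, each with time-matched controls. In the longer two, he should space concentrations closely up to about 75 µM, aiming for 50% relative population doubling. Every arm then needs washout and 23 hours in 4.5 µg/mL cytochalasin B.

A reproducible, significant, concentration-related increase beyond historical limits at acceptable toxicity makes the label positive, with the exposure time attached. Only three valid negative arms support a negative label without S9. Other growth-slowing negatives in his set merit the same check, although its value beyond oestradiol is unestablished.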